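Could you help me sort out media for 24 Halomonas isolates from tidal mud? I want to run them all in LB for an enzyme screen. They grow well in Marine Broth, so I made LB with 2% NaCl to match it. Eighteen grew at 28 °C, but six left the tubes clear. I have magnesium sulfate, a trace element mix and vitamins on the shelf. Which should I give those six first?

Matching NaCl and then hunting for missing minerals is the usual approach, but it wrongly assumes that salt requirements carry over between media. Halomonas often needs more NaCl in LB. Leave the supplements aside and use 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre. Expect this alone to recover most low-salt failures. Include Marine Broth viability controls, allow 14 days from frozen stock, and confirm growth by subculturing in the same LB. Make 8% your default, keeping 2% for isolates that do better there.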